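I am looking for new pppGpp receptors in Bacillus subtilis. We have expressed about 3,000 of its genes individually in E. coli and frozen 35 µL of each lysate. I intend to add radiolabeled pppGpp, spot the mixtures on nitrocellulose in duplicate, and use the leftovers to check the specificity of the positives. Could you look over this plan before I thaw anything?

Spend your second pass on screening every lysate with 100 µM unlabeled GTP. GTP-binding proteins also capture pppGpp, raising the background and widening each plate's spread. A selective receptor can therefore miss your cutoff and never reach your specificity test. GTP should suppress that background while sparing the receptor.

First pilot empty vector, a GTPase and a known selective binder. Titrate GTP unless the first two signals fall while the third stays distinct.

For each pass, mix 10 µL lysate with 10 µL of roughly 0.2 nM ³²P-pppGpp in 10 mM Tris pH 7.5, 100 mM NaCl and 5 mM MgCl₂. After 10 minutes at room temperature, spot 2 µL.

Calculate Z = (fraction bound − plate mean)/plate standard deviation for each plate and condition, excluding controls. Keep wells above 2.5 in either pass, since GTP also removes real targets that bind both nucleotides. Inspect raw fractions and confirm with purified protein.

Evidence for the gain is thin, so count how many confirmed receptors only the GTP pass finds.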